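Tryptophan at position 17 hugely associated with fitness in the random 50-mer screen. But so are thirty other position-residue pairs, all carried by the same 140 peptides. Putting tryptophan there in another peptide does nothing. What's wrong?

Most likely those 140 peptides are one family descended from a single clone, so you have one observation counted 140 times. Independent random 50-mers would essentially never share thirty positions. Tryptophan 17 is probably just a marker for that family, which fits your transplant result.

Align their DNA sequences and compare read counts to see how the family arose:

1. One abundant sequence surrounded by rare variants one or two bases away suggests sequencing or PCR errors. Collapse them into the parent and sum the counts.
2. Several well-represented variants, reproducible across independent preps, suggest real relatives from library construction or mutation during propagation. Keep them, but count the family once.
3. A shared block that matches the vector or another construct, or is shifted out of frame, suggests a cloning or parsing artifact. Fix the trimming or exclude those reads.

Then cluster the whole library by single linkage, starting at around 80% amino acid identity and checking that membership is stable at nearby cutoffs. Rerun the association with one value per cluster, taken from its most precisely measured member, since picking the fittest biases it upward. I would expect all thirty-one signals to disappear together. Recalculate any hit rate and its interval by family too.

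The parent peptide could still be a real hit. Reclone it into fresh vector and host, alongside an early-stop version, to exclude a hitchhiking mutation. If the benefit holds and depends on translation, replace tryptophan 17 with alanine in that peptide, then use truncations or alanine blocks to find what matters.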